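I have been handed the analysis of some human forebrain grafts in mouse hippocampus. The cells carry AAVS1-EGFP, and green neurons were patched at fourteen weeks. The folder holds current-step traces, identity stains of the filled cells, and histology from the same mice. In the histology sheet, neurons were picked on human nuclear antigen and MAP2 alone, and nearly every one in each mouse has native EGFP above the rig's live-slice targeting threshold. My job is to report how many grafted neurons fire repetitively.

Before averaging, I need to know whether green neurons can stand for the rest. They might not if the reporter had been silenced during differentiation, which AAVS1 does not always prevent. Mature neurons could then drop out of view, and I would underestimate firing.

The histology sheet answers that. Its neurons were found without using EGFP, in these very animals, and virtually all were bright enough to patch without antibody enhancement. There is no appreciable hidden population, so the ordinary analysis is appropriate. I see no reason to request recordings from dark cells.

I will fix the recording quality criteria and the definition of repetitive firing before opening the traces. For each mouse, I will count the confirmed human neurons that meet that definition and divide by all those that pass quality control. The figure will show each animal's value, along with the mean and its confidence interval. One sentence in the methods will explain that we targeted EGFP-positive cells and that these included nearly all human neurons at fourteen weeks.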